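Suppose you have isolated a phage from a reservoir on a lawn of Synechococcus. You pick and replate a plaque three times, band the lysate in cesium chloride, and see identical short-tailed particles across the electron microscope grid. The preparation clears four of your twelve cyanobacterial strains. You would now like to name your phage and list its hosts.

For now, those four strains belong to the stock's record. Two unrelated phages can look alike, band together and recur in single plaques, so you could be adding two host ranges together. How often this happens is unclear. Sequence DNA from nuclease-treated particles, assemble all clean reads de novo, and count complete genomes. If one explains essentially all viral reads at good depth, name your phage. If several appear, test fresh plaques by PCR specific to each, then propagate and resequence those with one marker. If the markers never separate, report co-occurring phages.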